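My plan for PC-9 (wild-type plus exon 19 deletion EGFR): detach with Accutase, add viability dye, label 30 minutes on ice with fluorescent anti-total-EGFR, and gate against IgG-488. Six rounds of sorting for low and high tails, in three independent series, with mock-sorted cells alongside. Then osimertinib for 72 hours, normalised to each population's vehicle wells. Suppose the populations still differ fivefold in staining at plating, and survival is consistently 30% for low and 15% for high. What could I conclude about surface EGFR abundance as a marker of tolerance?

Let's first ask what we have sorted on. The antibody sees both receptor forms, so the fivefold difference could in principle lie entirely in wild-type EGFR. PC-9 carries amplified mutant EGFR, however, so the mutant probably supplies much of the signal. Even if it supplied only half in the high population, removing all wild-type receptor would give just a twofold drop. More importantly, total surface staining can predict tolerance whichever form contributes.

Next we check whether anything runs out. As rough figures, 5,000 cells with a million receptors each give 5 billion targets, while 100 µL of 100 nM osimertinib holds 6 trillion molecules. With about a thousandfold excess, the high cells cannot appreciably deplete the drug, and depletion would favour their survival anyway. Labelling on ice limits internalisation, and bound antibody should be cleared and diluted over roughly a day to a few days of culture. The mock-sorted cells show us the effects of handling.

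Then we compare rates, because vehicle wells keep growing. With a roughly 24-hour doubling time, they expand eightfold in 72 hours. To turn 15% into 30% through the denominator alone, the low population would have to expand only fourfold, doubling every 36 hours. That is a large slowdown, which nothing here suggests, and it would be obvious in the raw vehicle readings from equally seeded wells. A 10% longer doubling time would account for only about 1.2-fold.

We can therefore conclude that low total surface EGFR marks PC-9 populations with greater osimertinib tolerance, giving about twice the relative survival at this dose over 72 hours, reproducibly across three independent selections. This supports its use as an enrichment marker. It does not establish that low EGFR causes tolerance, which receptor form matters, or that the survivors are stably resistant.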